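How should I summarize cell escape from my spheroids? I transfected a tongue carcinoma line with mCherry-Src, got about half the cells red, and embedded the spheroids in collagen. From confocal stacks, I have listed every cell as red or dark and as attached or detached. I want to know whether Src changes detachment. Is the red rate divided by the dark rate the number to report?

No. Dark cells share junctions and medium with red ones and may respond to them. If they do most of the escaping, your ratio will suggest suppression even when Src increases detachment.

Grow separate mCherry-only spheroids, matching size and transfection efficiency. For each independent transfection, subtract their detached fraction from the Src spheroids' fraction three times: all cells against all, red against red, and dark against dark. Report the overall difference first. Evidence for such neighbor effects is limited, so confirm one by mixing labeled, never-transfected cells into both cultures and scoring them.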